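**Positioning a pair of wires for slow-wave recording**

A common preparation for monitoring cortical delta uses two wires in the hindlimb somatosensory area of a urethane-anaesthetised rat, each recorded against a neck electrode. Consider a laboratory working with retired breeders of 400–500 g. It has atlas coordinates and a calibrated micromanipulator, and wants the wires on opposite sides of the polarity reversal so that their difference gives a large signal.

The choice of depths depends on the maturity of the cortex. In rats aged 14–16 days, the layers have nearly their final thickness, but middle-layer synaptic currents are still weak. Delta is then most negative in layer VI and reverses gradually at about 750–900 µm. A deep wire placed by adult rules can land in an almost flat zone, and pups therefore need their own depth profile.

Retired breeders are fully adult, so the standard landmarks apply. Their strong sinks in layers III–V produce an abrupt reversal about 400 µm below the pia, in layers II–III, with the largest negativity in layer V.

Zero the manipulator at the pia and place the upper wire at about 150–200 µm. Advance the lower wire past the reversal to the atlas depth for layer V, stopping where the negative waves are largest. Filter both channels at 0.5–3 Hz and confirm that simultaneous waves have opposite signs. Subtract one channel from the other to obtain the monitoring signal, and mark the tip positions at the end as usual.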